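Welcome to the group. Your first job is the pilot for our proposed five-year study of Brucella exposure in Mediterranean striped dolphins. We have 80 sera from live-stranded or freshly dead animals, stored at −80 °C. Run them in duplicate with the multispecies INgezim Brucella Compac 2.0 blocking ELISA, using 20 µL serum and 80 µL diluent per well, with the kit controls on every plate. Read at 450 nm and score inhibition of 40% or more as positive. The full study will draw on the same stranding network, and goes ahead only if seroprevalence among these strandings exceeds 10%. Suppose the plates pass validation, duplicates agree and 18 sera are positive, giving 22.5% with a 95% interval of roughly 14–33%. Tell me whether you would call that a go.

On sampling error alone it would pass, since the bottom of the interval is above 10%. Stranded dolphins may not represent the wild population, but your threshold concerns strandings from the same network, so that does no harm. Storage at −80 °C preserves antibodies well, and a blocking format needs no dolphin-specific conjugate.

What I can't dismiss is whether 40% inhibition at this dilution means Brucella exposure in a dolphin. We would be using serum at one in five, with a cutoff established for livestock, and nothing here shows its specificity in this species. In a blocking assay, anything that hinders the monoclonal antibody's binding reads as positive. Concentrated serum from sick or dead animals might do that nonspecifically, as might antibodies to bacteria with similar lipopolysaccharide. Fresh carcasses lessen the concern about sample quality, but kit controls only show that the plate worked, and duplicates would repeat any interference faithfully.

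Would it take an implausible error to change the decision? Assuming perfect sensitivity, a population right at your 10% threshold would read 22.5% if about 14% of unexposed animals tested positive. A false-positive rate of only about 4.5% would make it read 14%, the bottom of our interval. I don't know the actual rate, and missed positives would work in the other direction, but errors of that size are credible for an unvalidated species and cutoff. Brucella ceti does infect striped dolphins, so 22.5% could well be real. The interval simply doesn't include this uncertainty, and five years is a lot to rest on it.

So I would not call it a go yet, and I am fairly sure the short delay is worthwhile. I would send the 18 positives, with some negatives, for blinded confirmation by a different assay format established for cetacean sera, and give the go if the confirmed prevalence still clears 10% with its interval.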